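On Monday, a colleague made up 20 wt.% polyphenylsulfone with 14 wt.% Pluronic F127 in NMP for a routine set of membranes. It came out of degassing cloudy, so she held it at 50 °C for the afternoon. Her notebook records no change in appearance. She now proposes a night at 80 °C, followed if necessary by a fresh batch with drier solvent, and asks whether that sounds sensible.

Neither step addresses the cause. Even with dry ingredients, this composition is two-phase from 20 °C until NMP boils, so no oven setting will clear it. She should seal the existing batch, chill it to about −16 °C, and let it recover unheated to 20–25 °C before opening. Overnight is a starting guess, to be lengthened if haze survives. Chilling homogenizes the dope, and demixing is slow to resume, leaving it clear but metastable. She should cast as soon as it is transparent and smooth, without ever rewarming it.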